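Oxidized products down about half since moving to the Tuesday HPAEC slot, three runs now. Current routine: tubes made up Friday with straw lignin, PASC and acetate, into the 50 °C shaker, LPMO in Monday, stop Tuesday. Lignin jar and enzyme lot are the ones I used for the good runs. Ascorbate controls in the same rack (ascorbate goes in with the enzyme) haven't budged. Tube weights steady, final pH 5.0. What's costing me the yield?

Most likely it's the weekend your lignin spends in the shaker with the PASC. Lignin appears to drive the LPMO through small soluble phenolics that the solid doesn't readily replace, and three days in air at 50 °C may use them up before the enzyme arrives. Your ascorbate goes in fresh on Monday, and those steady controls argue against the enzyme, PASC or Tuesday HPAEC slot.

Combine the lignin, PASC, buffer and enzyme on Monday, keeping any warm-up short and equal across tubes. To keep Friday's head start, weigh the lignin into dry tubes and refrigerate the PASC and buffer separately.

A warm hold doesn't hurt in every system, and the mechanism is unsettled, so confirm it in yours. Run Friday's routine beside a fresh Monday mix in duplicate, plus weekend tubes given fresh lignin with the enzyme, all for the same time after enzyme addition. If both the fresh mix and the top-up recover, the donor was probably spent. If only the fresh mix does, the aged lignin may have altered the PASC or released something harmful, such as enough peroxide to damage the LPMO. Monday setup fixes either problem.

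Should the fresh mix also be low, compare the incubation time and shaking with your good runs, since lignin reactions can still be climbing after ascorbate ones have plateaued. You can also return to your old schedule and freeze the stopped, filtered samples until Tuesday.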